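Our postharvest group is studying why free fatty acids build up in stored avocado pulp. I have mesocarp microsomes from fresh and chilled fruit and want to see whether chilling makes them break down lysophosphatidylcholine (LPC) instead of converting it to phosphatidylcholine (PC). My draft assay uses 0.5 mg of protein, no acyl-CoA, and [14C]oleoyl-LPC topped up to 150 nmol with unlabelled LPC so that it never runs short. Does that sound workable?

Drop the top-up to 150 nmol. Flooding membranes with LPC can make fatty acid the dominant product even where PC would otherwise prevail, so both batches might look degradative.

1. Find out how much LPC the fresh and chilled membranes already hold, since storage could change it. Scrape the TLC band, add an internal standard, and measure its methyl esters by gas chromatography.
2. Call the amount in 0.5 mg of protein E, and make your addition, A, the same or a little less. Use a more radioactive stock if counts are low.
3. Follow the reaction for about 15 minutes at 30 °C. Try half, twice and five times E too. Support for the dose effect is limited and comes from safflower seed, so avocado may differ.
4. Count fatty acid (H) and the sum of PC and its probable product, diacylglycerol (T). Compare T/(T + H) between treatments.
5. Estimate nmol of PC as T/(2S), where S is stock specific activity × A/(A + E), assuming the pools mix and react alike.

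A difference would describe these microsomes, without proving what happens in intact fruit.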